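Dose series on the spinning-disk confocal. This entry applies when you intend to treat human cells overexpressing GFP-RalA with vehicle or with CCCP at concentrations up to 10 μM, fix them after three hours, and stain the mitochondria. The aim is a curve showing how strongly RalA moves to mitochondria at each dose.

The usual readout, GFP within a mitochondrial mask, ignores signal just outside it. CCCP sends RalA into puncta beside mitochondria, which in practice this readout misses.

1. Inspect images and two-channel line profiles at every dose, because shape alone does not identify the right score.
2. Use overlap where peaks coincide, since the mask captures that signal.
3. Where peaks are offset, score how much the thresholded channels share small sliding windows, because this credits neighbouring puncta.
4. Plot overlap and proximity separately, each against vehicle scored identically, so that like is compared with like.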